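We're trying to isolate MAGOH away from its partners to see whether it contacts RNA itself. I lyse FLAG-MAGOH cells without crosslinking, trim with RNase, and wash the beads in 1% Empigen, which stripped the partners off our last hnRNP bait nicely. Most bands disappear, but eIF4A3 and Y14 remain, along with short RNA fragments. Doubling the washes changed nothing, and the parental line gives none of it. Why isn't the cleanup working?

You've most likely purified the exon junction complex core, which survives Empigen far better than hnRNP complexes do. MAGOH and Y14 form a very tight dimer that locks eIF4A3 onto RNA, protecting roughly 8 to 10 nucleotides. More washing won't help, and those fragments don't show that MAGOH binds RNA.

Instead, UV-crosslink at 254 nm (150 to 400 mJ/cm²), heat the lysate in 1% SDS at 95°C for five minutes, and dilute tenfold into Triton buffer before the FLAG IP. Confirm by western that both partners are gone, then look for end-labelled RNA near MAGOH's size after strong RNase treatment.

Include minus-UV and parental controls, with FLAG-eIF4A3 as the positive. Expect little MAGOH signal, since crystal structures show eIF4A3 holding the RNA, though a negative crosslink can't exclude contact.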